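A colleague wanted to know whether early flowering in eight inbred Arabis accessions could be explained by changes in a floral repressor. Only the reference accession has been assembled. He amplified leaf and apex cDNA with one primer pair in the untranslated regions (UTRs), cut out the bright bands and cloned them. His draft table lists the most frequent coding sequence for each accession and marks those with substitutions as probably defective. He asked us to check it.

The table could label an accession defective when most of its transcripts encode an intact protein. A homozygous plant may splice either of two duplicated first exons onto the same downstream exons. If their 5′ UTRs differ, the forward primer can turn a minor transcript into the overwhelming majority of clones. Bright bands and consistent replicates cannot rule this out.

Above all, he needs a second forward primer on all eight accessions. We recommend this order of work.

1. Search the reference for additional exon copies, extending many kilobases upstream. Copies that match there may differ in his plants.
2. Place at least two non-overlapping forward primers in the 5′ UTR, one near the start codon and one more distant. Pair each with the same 3′ UTR primer in its own reaction.
3. Keep leaves and apices apart, and clone products of every size.
4. Begin with about twelve clones per reaction and count each reaction separately. A 95% chance of catching a form at amplicon frequency f requires ln(0.05)/ln(1−f) clones, or 29 at 10%. Deeper sampling leaves the bias intact.
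5. Sort clones by their combined UTR and coding sequence. A rare variant with its own UTR suggests another copy, so look for singletons among the other primer's clones before discarding them.
6. Enter one sequence only if both primers support it and no alternative recurs, splice variants aside. Otherwise, sequence the locus with its upstream region, assign transcripts to copies or alleles, and enter every confirmed form.

Any claim about which form predominates needs 5′ RACE from a shared exon. Copy-specific genomic PCR can show which accessions carry each copy, with absences confirmed by sequencing. Suspected loss of function needs a complementation test, and an intact coding sequence does not guarantee activity.

The evidence for primer-driven reversals is thin, so their frequency is unknown. Comparing his two sets of clones will test for one, although both primers could still miss a divergent copy.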